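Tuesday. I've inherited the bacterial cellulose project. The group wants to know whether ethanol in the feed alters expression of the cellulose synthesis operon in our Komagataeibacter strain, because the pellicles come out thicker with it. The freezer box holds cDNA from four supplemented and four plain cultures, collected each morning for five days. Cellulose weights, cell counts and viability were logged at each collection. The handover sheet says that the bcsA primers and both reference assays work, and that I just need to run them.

If I follow the sheet, I'll learn about bcsA only. The operon also carries bcsB for the synthase partner, bcsC for export and bcsD for crystallization. Their RNAs could be terminated or degraded differently, so a steady bcsA could conceal a response downstream. I know of little evidence on how common that is, but I can check here.

First, then, I'll design an amplicon within each of those three and verify efficiency. All five days get run, since genes may respond on different mornings.

I'll calculate ΔCq as target minus mean reference Cq, then plain minus ethanol ΔCq for log2 fold change. Each gene gets its own curve and intervals, because averaging might erase opposite movements. Cellulose per cell and viability go underneath, with allowance for lag.

To judge agreement, I'll cross gene, ethanol and day in a mixed model, with random culture and RNA sample effects. Any interaction involving gene and ethanol earns a second amplicon.

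My summary will say "the operon" only if all four behave alike.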